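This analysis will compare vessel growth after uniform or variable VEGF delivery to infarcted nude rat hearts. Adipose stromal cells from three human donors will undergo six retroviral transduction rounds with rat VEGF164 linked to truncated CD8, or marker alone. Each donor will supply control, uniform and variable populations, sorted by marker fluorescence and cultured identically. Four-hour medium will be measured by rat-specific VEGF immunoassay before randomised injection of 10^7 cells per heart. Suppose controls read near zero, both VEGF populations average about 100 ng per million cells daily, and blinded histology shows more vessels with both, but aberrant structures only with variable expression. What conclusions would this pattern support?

The immunoassay measures only transgene output, so near-zero controls will still be secreting their own human VEGF. To confound the comparison, that contribution would have to be substantial and differ between populations. Adipose stromal cells typically make roughly a few nanograms per million cells daily, which is small beside 100 ng. Hypoxia in the infarct may raise this, but all groups share donors, transduction, sorting, culture and cell dose, so it is a common background already represented in the marker-only hearts.

The extra vessels in both VEGF groups can therefore be attributed to rat VEGF164. Because their mean output is matched, the difference in morphology points to how that output is distributed among cells. VEGF164 binds matrix and stays near its source, so high producers can create local excesses that weaker neighbours do not average away.

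The pattern would support concluding that both forms of delivery increase vessel growth, and that, at this average dose and time point, uniform expression avoids the aberrant structures produced by variable expression.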